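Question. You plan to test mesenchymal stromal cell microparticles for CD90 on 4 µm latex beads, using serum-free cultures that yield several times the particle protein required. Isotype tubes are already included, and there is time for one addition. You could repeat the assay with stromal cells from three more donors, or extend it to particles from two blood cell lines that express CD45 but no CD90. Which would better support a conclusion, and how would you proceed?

Model answer. Scarce material often limits vesicle work, but these cultures supply more than enough.

The choice turns on the fact that the readout adds together two kinds of binding, recognition of a target and ordinary stickiness. Stickiness is a property of the reagent and the material, so it returns whenever they meet. Repetition makes such a bias look more convincing, and a different reagent cannot be relied on to measure it.

Anti-CD90 may adhere to microparticles more than its isotype does. Every donor would then give a positive result whether or not the particles carried CD90, and their agreement would be mistaken for specificity.

Choose the blood cell lines. CD90 staining can exceed isotype and particle-free controls on microparticles that have no CD90, and these lines let you measure that background. Make several preparations from each, exactly as for the stromal cells, and stain equal amounts with identical clone, fluorochrome and concentration.

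Include antibody on blocked, empty beads, because blocking doesn't give clean latex in every laboratory. Should those beads stay bright, try staining about 15 µg of particle protein in 100 µl for 15 minutes and washing at 20,000 × g for an hour before coupling, with antibody alone processed alongside. CD90 can give false positives in that order too, so retain the negative particles. Claim detection only when stromal particles consistently exceed them by more than the negative preparations vary.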